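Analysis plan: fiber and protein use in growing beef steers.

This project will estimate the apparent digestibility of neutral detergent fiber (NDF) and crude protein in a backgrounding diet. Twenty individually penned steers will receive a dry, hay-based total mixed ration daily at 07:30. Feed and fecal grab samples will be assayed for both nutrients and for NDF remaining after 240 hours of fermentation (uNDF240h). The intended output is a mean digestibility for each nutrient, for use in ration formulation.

A quick estimate from feces gathered just after feeding could understate digestibility, however narrow its confidence interval. In dairy cows fed this way, fecal uNDF240h and calculated fiber digestibility tend to be lowest at 0–4 hours and near their maximum at 12 hours. Protein estimates also depend on timing. More steers would not remove an error that they all share.

We will therefore provisionally collect at 19:30 and at the following 07:30 delivery for three days. Equal dry weights of these 12- and 24-hour samples will be pooled by steer, so that high and low values roughly cancel. If only one daily visit is possible, it will be at 15:30, eight hours after feeding.

Digestibility (%) will be computed from dry matter concentrations as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal nutrient / diet nutrient)].

Because this schedule comes from sparse dairy evidence, we will first measure the daily curve in five steers at three-hour intervals. If the chosen times consistently fall above or below each steer's full-day mean, we will revise them before the main collection.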